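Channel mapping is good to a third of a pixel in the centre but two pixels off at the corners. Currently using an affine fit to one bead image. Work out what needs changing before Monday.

Replace the affine fit with a third-order polynomial fitted to many bead images. Your corner errors suggest nonlinear distortion, which an affine transform cannot capture.

1. Record 10 to 20 fields of sparse 100 nm multicolour beads, moving the stage to collect several hundred pairs, including the corners.
2. Localise by Gaussian fitting, rejecting saturated or overlapping spots. Pair them using the existing map with a tolerance of three to four pixels, so corner beads survive.
3. Fit second- and third-order maps and test on withheld fields. Keep the simpler one if both achieve about 0.3 pixels everywhere.
4. If errors persist, try a local weighted mean map. If corner spots look smeared, check splitter alignment or crop them out.
5. Verify with a fresh bead image on Monday.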